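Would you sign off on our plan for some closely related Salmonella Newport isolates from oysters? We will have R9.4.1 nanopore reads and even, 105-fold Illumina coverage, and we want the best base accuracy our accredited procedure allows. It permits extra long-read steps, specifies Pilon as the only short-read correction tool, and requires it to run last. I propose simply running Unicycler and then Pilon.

Yes, your plan is right. An extra step pays off when Salmonella Newport assemblies like yours are finished with the short-read polishers NextPolish or POLCA. There, a preceding round of medaka, which edits the sequence using nanopore reads, lowers the final error count, because those tools repair the many mistakes it introduces.

Your procedure ends with Pilon, which repairs them less completely. In these genomes, adding medaka before Pilon leaves you tens of errors worse off. Run Unicycler and then Pilon, exactly as you propose.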